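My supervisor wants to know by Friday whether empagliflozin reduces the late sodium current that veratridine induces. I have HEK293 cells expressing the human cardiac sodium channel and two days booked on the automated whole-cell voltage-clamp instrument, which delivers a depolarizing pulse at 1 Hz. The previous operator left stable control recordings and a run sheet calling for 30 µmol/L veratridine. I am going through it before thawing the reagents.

The dose deserves a moment's thought. Micromolar veratridine is trouble in intact, paced myocytes, where longer depolarizations and accumulating sodium build into calcium overload. For those I would start near 20 nmol/L and titrate against unpaced transients. But these are HEK cells under whole-cell clamp. The amplifier sets their voltage, the internal solution sets their sodium, and I am measuring the current itself. Nothing amplifies a small channel effect, so channel-level potency is the right guide. I will keep 30 µmol/L.

1. I will accept wells with stable seals, low series resistance, and well-controlled peak currents, then collect baseline sweeps.

2. I will apply veratridine and wait for a plateau. Its action depends on channel opening, so the pulse pattern must stay constant throughout.

3. I will add empagliflozin with veratridine still present and let the response settle. Parallel wells will receive matched vehicle to reveal drift.

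4. I will return to veratridine alone and look for recovery, which would argue against rundown.

5. I will finish with a saturating concentration of a sodium channel blocker and subtract the remaining current from the earlier sweeps.

6. For every condition, I will average the current over the same window late in the pulse. Inhibition in each cell is 1 − (late current with empagliflozin)/(late current with veratridine alone), which I will compare with the vehicle wells.

7. I will measure peak current too, so I can tell whether the drug favors the late component or reduces both.

Friday's report will describe the effect on veratridine-modified channels in this cell line. Whether the drug steadies calcium in a beating myocyte is a separate experiment. The run sheet can stand as written.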